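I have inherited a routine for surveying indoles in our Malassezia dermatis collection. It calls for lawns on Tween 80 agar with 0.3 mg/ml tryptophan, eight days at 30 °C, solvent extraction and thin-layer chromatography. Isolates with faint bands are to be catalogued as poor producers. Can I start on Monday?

Every verdict would come from a single meagre recipe, and a dietary gap can pass for a property of the organism. Early-weaned mouse pups seem stressed by maternal separation when fed recovery gel, yet are nearly normal on chow, possibly because the gel undernourishes them.

My faint bands might similarly describe the agar, and producers would be miscatalogued. In M. furfur, this medium can disguise capable strains at up to 0.5 mg/ml tryptophan, with pigmentation depending on strain, carbon and inorganic sulfur as well as nitrogen. For M. dermatis I need a test.

Monday will therefore be a pilot, with peptone-free mDixon alongside, and tryptophan-free controls for both. Stronger bands on mDixon would justify switching. Isolates that remain faint will go onto glucose, salts and lipid agar with sulfate before I label them.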